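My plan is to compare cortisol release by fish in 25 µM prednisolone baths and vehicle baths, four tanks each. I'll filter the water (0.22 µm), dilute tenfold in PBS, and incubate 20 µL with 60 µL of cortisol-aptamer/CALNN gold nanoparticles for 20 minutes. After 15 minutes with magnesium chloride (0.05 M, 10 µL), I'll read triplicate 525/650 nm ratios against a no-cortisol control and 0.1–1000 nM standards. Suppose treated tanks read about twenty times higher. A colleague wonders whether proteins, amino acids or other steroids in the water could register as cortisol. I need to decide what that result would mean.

The obvious reading is that prednisolone makes the fish release twenty times more cortisol. That would be surprising, because a glucocorticoid should feed back on the hypothalamus and pituitary and lower cortisol output.

Proteins and amino acids could stick to the particles and alter aggregation, but they are dilute in tank water, are diluted another tenfold, and meet a surface already coated with peptide. They should also be broadly similar in both groups, as should the fish's other steroids. They are a poor explanation for a twentyfold gap.

The steroid that matters is the prednisolone itself. It is present only in the treated tanks, passes through the filter, and differs from cortisol by a single double bond, so a cortisol aptamer is very likely to bind it to some degree. After dilution it is at 2,500 nM, which is 2.5 times the top standard. If vehicle water holds roughly 1 nM cortisol, a twentyfold rise needs only another 19 nM of apparent cortisol in the tank. Against a 25,000 nM bath, cross-reactivity of less than 0.1% would supply that. Even with a baseline ten times higher, less than 1% would do. The no-cortisol control cannot correct for this because it contains no drug.

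The direct check is to run fish-free 25 µM prednisolone bath water through the whole procedure, alone and with cortisol spikes. If it reads as high as the treated tanks, the drug is enough to explain the signal, and subtracting so large a background would not recover the cortisol reliably. The comparison would then need LC-MS/MS with chromatography that separates the two steroids.

As designed, the twentyfold reading most likely reflects prednisolone detected as cortisol. It is not evidence of increased release, and true cortisol output could well have fallen underneath it.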